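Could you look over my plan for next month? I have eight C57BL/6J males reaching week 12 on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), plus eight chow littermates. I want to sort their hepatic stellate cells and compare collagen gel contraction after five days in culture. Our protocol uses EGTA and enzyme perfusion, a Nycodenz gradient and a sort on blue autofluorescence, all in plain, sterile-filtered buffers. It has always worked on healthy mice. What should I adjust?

The biggest change is to use antibiotics during the isolation itself. CDAHFD preparations can be consistently contaminated in hands that keep chow preparations clean, probably because gut bacteria have already reached the liver. Filtering buffers cannot remove those.

1. Leave the EGTA perfusate plain. Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to the digestion, wash, gradient, staining and sorting buffers. Keep antibiotics in the medium too, since some bacteria may survive.
2. Pilot one diet mouse beside a littermate and a buffer-only well, inspecting daily. Growth in the diet culture alone implicates the tissue, which you can check by liver 16S qPCR.
3. Perfuse 50 mL of collagenase I (375 U/mL) and dispase (2 U/mL) at 6 mL/min. Mince and incubate for 25 minutes at 37°C.
4. Spin at 600 g for 15 minutes and remove the fat. Wash in PBS before Nycodenz, as Gey's solution can lose cells.
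5. Sort through a 100 µm nozzle at 25 psi. Expect about a third of the gradient cells to be enlarged, fragile and droplet-rich, despite the fibrosis. They fluoresce green at 488 nm excitation as well as blue at 405 nm, so your gate may mix them with quiescent cells. Set a green gate against chow, and avoid green antibodies.
6. Display 561 nm side scatter linearly and check trial gates by microscope, starting with medium scatter. Keep cells with distinct droplets, because opaque, diffusely bright ones are probably damaged.
7. Finish that day and count manually, as sorter events overstate yield. Budget for roughly a quarter of a million cells per liver, with a fifth dead.
8. Co-stain for desmin, CD45 and F4/80. The green cells appear to be stellate cells but share features with macrophages.

These antibiotic doses are working values with untested effects on extended culture, so expose both groups identically before comparing contraction.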